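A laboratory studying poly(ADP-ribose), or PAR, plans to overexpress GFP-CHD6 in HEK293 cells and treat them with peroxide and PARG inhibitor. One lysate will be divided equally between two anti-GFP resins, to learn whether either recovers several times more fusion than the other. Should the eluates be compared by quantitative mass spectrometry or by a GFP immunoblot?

Variable transfection, the obvious worry, cannot matter when both resins receive the same lysate.

The design does resemble a risky one, in which an abundant bait depresses production of its ligand and so hides an association. Excess CHD6 reduces peroxide-induced PAR even under PARG inhibition, and will probably do so here. To mislead, however, that loss must affect the quantity being compared. This comparison measures the fusion itself, held by its tag, and both halves contain the same amount of PAR, however small.

The routine immunoblot is therefore sufficient, and much cheaper. Use equal resin volumes, wash identically, and elute in hot SDS sample buffer. Load equal fractions beside the input, keep the GFP signal unsaturated, and choose the resin giving the stronger full-length band.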